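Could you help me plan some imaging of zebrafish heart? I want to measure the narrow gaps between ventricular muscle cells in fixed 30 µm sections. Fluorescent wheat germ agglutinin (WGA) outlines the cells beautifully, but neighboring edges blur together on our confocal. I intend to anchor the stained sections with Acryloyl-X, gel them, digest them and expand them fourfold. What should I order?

Order biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled fluorophore. Acryloyl-X anchors through amines, and WGA has few lysines, so even a beautiful stain can largely wash out. Antibody retention figures do not apply.

Stain with the biotinylated lectin, wash, and bind the streptavidin before gelation. It copolymerizes, holding the outlines even if the lectin leaves. Anchor, gel and digest, then wash out the protease, add the fluorophore, wash and expand.

Results differ between labs, so first compare this with your direct stain on spare heart sections, including one without WGA.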